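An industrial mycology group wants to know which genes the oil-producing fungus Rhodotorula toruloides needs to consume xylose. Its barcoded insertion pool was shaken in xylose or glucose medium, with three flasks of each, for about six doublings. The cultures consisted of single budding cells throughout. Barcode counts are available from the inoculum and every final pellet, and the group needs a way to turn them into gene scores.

A barcode's share of the reads estimates the share of sampled genomes that carry it. Changes in that share measure fitness when they reflect the average growth of many independent cells.

This can fail in filamentous fungi. Hyphae extend and fuse without remixing, which may let chance differences between germlings dominate liquid biomass. For those organisms, growing on agar and collecting new conidia is the better default. Here the cultures consisted of single budding cells, so daughters separate and mix. The flask pellets are suitable, and the usual calculation follows.

1. A mutant starting with N cells and doubling g times ends with N × 2^g cells. If the whole pool doubles G times, the mutant's share changes by a factor of 2^(g − G).

2. Dividing each barcode count by its sample total estimates that share. Therefore log2(final share / starting share) estimates g − G. A score of −2 means two fewer doublings than the pool.

3. Ratios of tiny counts are unstable. Require three reads per barcode and twenty per gene, summed over the compared samples, and add a small pseudocount to handle zeros.

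4. Insertions near gene ends may leave function intact. Keep those in the central 90% of the coding region, and average their scores to obtain gene fitness.

5. Sampling and differences among insertions make that average uncertain. Estimate its standard error, and divide fitness by it to obtain a t-like statistic.

6. A generally sick mutant declines on either sugar. Repeat the calculation with the glucose share as the denominator, and call a xylose-specific defect when fitness is below −1.5 and the statistic is below −3 in both comparisons.

Finish with the ordinary checks of replicate agreement and known xylose pathway genes, then confirm leading candidates as individual strains. The group can proceed with the counts it already has.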